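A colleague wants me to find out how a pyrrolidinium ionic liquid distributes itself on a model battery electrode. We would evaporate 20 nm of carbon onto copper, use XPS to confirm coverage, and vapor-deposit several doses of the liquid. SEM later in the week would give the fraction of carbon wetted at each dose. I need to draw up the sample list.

Dosed coatings alone will not do, because I need to know that the carbon is still there when I image it. Imidazolium liquids can leave evaporated carbon on indium tin oxide open or detached despite good initial XPS. The evidence goes no further than descriptive SEM, and I cannot tell whether it carries over to my liquid or to copper. I should test that without borrowing a safe dose from another system.

I will add bare copper given my highest dose and a coated piece handled identically without liquid. After the same wait, I will compare both with the highest-dose coating at high magnification, checking gaps, pinholes and edges for copper's texture and small droplets. AFM steps or a stronger copper XPS signal can confirm suspect gaps, though liquid may mask that signal. Edges and damage will not count toward the wetted fraction.

If both coatings have openings, I will improve deposition or handling. If just the dosed one does, I will reduce the dose and repeat. If neither does, I will run the series up to that dose.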